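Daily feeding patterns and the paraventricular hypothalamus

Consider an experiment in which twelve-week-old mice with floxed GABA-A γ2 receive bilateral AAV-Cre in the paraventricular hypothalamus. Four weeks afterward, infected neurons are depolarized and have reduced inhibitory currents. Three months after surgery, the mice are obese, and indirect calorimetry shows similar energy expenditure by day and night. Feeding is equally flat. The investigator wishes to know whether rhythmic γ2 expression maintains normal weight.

The direction of the effect is a warning. Acute activation of this nucleus suppresses feeding, whereas lesions cause obesity and flatten rhythms. Adult γ2 deletion can disinhibit neurons at four weeks yet bring apoptosis by about eight and tissue loss by twelve.

Survival must therefore be followed to the endpoint. At four, eight and twelve weeks, stain for cleaved caspase-3 and count neurons independently of the viral reporter, with Cre-injected wild types as toxicity controls. Record metabolism early enough to compare its onset of change with degeneration. The evidence is largely qualitative, and how much obesity cell death explains is unknown, so establish the time course locally.

The appropriate test of rhythm is replacement. Breed mice carrying the floxed allele and a Rosa26 lox-stop-lox γ2 copy, then inject Cre in adulthood, because developmental replacement may be compensated. Confirm constant, near-normal protein at four times of day, preserved inhibitory currents without day–night variation, and endpoint survival. Weight gain and flattened rhythms under those conditions support a role for rhythmic inhibition in living neurons.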